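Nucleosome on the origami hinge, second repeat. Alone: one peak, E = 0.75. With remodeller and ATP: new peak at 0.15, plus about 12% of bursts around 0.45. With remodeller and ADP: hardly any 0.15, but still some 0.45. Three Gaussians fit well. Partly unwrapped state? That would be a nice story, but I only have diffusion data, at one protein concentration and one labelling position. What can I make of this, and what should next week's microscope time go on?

You have good evidence for an ATP-dependent change at 0.15, but I wouldn't call 0.45 partly unwrapped yet. It also appears with ADP, so my best bet is a remodeller-bound nucleosome, in which binding either loosens the DNA or alters a dye. Three Gaussians would also fit a smear from exchange or bleaching, or a background that can appear only when protein and origami are both present.

Before next week, check the 0.45 bursts you already have. Red photons ending early indicate bleaching, which calls for lower power and a dual-channel burst search. Unusually long, bright bursts suggest two molecules at once, so dilute. Then run burst variance analysis, where excess variance points to millisecond exchange and shot-noise variance means a longer-lived state or much faster averaging.

I would spend the microscope time in this order, aiming for 5,000 bursts per condition:

- Run remodeller without labelled sample for ten minutes, to exclude fluorescent material in the prep.
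- Repeat your three conditions on the same labelled nucleosome without the hinge. If 0.45 disappears, it depends on the origami, through either background or hinge mechanics. Fit it as fixed-area background only if it also stays constant across nucleotides and hinge loads, including a relaxed hinge.
- Titrate remodeller without nucleotide, from about a tenth to ten times your present concentration. A bound state should grow and saturate at a fixed E. Check acceptor brightness, lifetime and anisotropy if available, since changes there suggest a dye effect.
- Take an ATP time course over 30 to 60 minutes alongside ADP. An intermediate should appear before 0.15 builds up. Pretreat the ADP with hexokinase and glucose, as it often contains ATP.
- Remove the ATP with apyrase and add excess competitor DNA. States that depend on binding should revert, while slid or disassembled nucleosomes should persist. This also tests 0.15, which could be either of those or unwrapped DNA.

Order a second labelling position now, because a matching change at another site is the best evidence for unwrapping. If the time course is ambiguous, you will need immobilised molecules to establish the order of states. Until then, describe it as a remodeller-dependent intermediate-FRET population.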